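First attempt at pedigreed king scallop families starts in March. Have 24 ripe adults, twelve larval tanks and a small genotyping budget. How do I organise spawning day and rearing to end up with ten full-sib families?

Make twelve single-pair crosses, one per tank, expecting to lose a couple. King scallops are hermaphrodites and readily self, so getting clean eggs is the main job. Aim for twelve dams and twelve sires, assigning roles as they spawn. If too few cooperate, run a second day, or reuse sires if half-sib links are acceptable.

Beforehand, tag every adult and label separate equipment for each family. On the day, bring a helper and work in this order:

- Put adults in individual tubs of 1 µm filtered, UV-treated seawater and warm them by about 5 °C. Serotonin injection is a fallback, mainly for sperm.
- Sperm usually comes first, so collect and chill it. When an animal switches to eggs, rinse it thoroughly and move it to clean water, repeating between pulses. Discard the first eggs.
- Rinse later eggs immediately on a submerged 20 to 30 µm sieve, and set aside a few hundred without sperm to estimate selfing.
- Fertilise within about 30 minutes, aiming for a few sperm visible around each egg, and rinse after 15 minutes.
- Check the blanks at three to four hours. Make spare crosses where possible, and replace any with more than about 5% cleavage in the blank.
- After spawning, preserve tissue from every parent in ethanol.

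Incubate at 15 to 17 °C, then stock D-larvae on day two or three at about five per mL. Feed mixed Tisochrysis, Pavlova and Chaetoceros, rising from about 15 to 50 cells per µL. Change the water every two or three days and discard bottom debris, since bacterial crashes are the main threat. Disinfect sieves between families. Expect settlement at three to four weeks, and keep families in separate labelled mesh bags until they are taggable.

Spend the genotyping budget on all parents and about ten spat per family, using a small microsatellite or SNP panel. That catches mix-ups and heavy selfing, but reserve enough to verify each animal you eventually breed from.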